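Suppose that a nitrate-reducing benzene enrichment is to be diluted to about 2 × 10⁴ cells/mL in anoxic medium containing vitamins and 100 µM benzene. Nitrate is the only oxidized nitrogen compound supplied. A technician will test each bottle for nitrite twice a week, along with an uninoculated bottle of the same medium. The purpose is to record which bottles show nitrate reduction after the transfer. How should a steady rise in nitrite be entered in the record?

A steady rise should be entered as evidence of nitrate reduction. Withdraw each sample anoxically, develop it with Griess reagent, and read the absorbance near 540 nm against nitrite standards prepared in medium. Dilute any sample that exceeds the standard range. Score a bottle as positive when its nitrite climbs over successive samplings while the uninoculated medium stays unchanged. Keep testing the negative bottles, because nitrate can initially fall without nitrite accumulating.

Nitrite becomes misleading when it is converted into benzene consumed. In one mixed enrichment, heavily diluted into vitamin-supplemented medium, cells multiply and nitrite reaches roughly 0.5 mM with the benzene still intact. A claim about benzene in such a culture therefore requires gas chromatography and benzene-free controls.

The technician's record, however, concerns only whether nitrate is being reduced. Nitrate is the source of the nitrite whichever compound supplies the electrons, so identifying the donor would not change a single entry. The colorimetric test is sufficient, and every bottle with a sustained rise is recorded as reducing nitrate.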